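Microarray scores are supposed to separate real DNA gains and losses from noise. But I read that they grow with the number of probes covered, so a long, shallow artifact can beat a short, real deletion. Raising the bar sacrifices many true variants for little gain in reliability.

My other reading was on skin imaging. Mast cells with long-lived fluorescence are relatively bright in unsensitized culture and dim in living skin, and nobody knows why. Settings carried over from culture can miss them. In both cases the cutoff depends on something that one real group has little of.

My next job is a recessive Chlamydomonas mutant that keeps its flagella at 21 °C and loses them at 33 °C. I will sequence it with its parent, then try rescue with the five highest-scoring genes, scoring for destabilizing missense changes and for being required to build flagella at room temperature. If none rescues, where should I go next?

I'd be tempted to tighten the score, but that would repeat the microarray mistake: a stop codon earns nothing on a missense scale. And room-temperature requirements are my culture settings, imported from conditions where the gene may behave differently. I could exhaust the list and wrongly blame a noncoding mutation.

Mouse cells can turn temperature-sensitive through outright loss of a gene they don't need at 37 °C. That is one gene in a distant organism, so I can only suspect the same here.

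I'll reinstate nonsense, frameshift and splice variants, and stop penalizing genes that are dispensable when cool. I'll rank by involvement in flagellar assembly, maintenance and related transport, retaining good missense candidates. After a rescue, I'll disrupt that gene in the parent at 21 °C. A heat-dependent requirement should show as flagellar loss at 33 °C, prevented by restoring the gene.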